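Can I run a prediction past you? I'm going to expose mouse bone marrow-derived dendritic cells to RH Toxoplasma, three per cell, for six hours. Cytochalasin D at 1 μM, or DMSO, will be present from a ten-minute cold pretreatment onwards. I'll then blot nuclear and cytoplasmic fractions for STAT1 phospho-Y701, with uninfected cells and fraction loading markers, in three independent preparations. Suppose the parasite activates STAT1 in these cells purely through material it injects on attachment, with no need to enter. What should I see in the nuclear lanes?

Your comparison relies on cytochalasin D separating injection from entry, and it does that well. It blocks the actin-driven motility needed for invasion, while parasites can still attach and discharge their rhoptries. The cold pretreatment is brief, but the drug crosses membranes quickly and stays present, so washout is not a concern.

The drug also disrupts host actin, so I considered whether it could suppress STAT1 activation itself. At 1 μM the dendritic cells will round up and phagocytosis will largely stop. However, tyrosine phosphorylation of STAT1 does not generally need intact actin filaments, and nuclear entry uses importins and Ran. A protein that size diffuses across a cell in seconds and accumulates in the nucleus over minutes, so even severalfold slowing would matter little over six hours. Erasing the band would take a near-complete block, which is unlikely. A brief interferon-gamma treatment with and without the drug would check this.

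Dose and timing are the other consideration. At three parasites per cell, if roughly a third to a half inject, about 60 to 80% of cells receive material. Losing gliding could reduce those contacts, but a twofold drop would still leave a readily detectable population. Phospho-STAT1 turns over in tens of minutes, so the six-hour signal needs the injected activity to persist. Yet invading parasites also deliver their rhoptry contents as a burst at entry, and six hours allows at most about one division, with essentially no egress and reinvasion. Both arms therefore depend on a similar early dose, and decay should affect them similarly.

Under your assumption, you should see nuclear phospho-Y701 STAT1 in both parasite-exposed samples, DMSO and cytochalasin D, with little or none in uninfected cells. The cytochalasin band may be somewhat weaker after normalising to the nuclear marker, but it should remain clearly above background.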